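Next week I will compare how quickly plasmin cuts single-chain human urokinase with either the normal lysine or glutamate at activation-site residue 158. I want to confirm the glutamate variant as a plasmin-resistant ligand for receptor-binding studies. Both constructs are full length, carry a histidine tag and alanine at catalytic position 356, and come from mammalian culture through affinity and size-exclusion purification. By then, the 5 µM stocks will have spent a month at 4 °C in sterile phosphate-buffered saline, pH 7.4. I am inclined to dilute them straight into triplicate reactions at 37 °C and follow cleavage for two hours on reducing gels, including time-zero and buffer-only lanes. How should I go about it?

A month in the refrigerator makes me ask whether the stocks will still be single-chain. Ordinary pro-urokinase has slight intrinsic activity, and 5 µM protein left for 2.6 million seconds gives even slow reactions an opportunity. Here, however, both constructs have alanine in place of the catalytic serine. Losing that nucleophile cuts serine protease activity roughly a millionfold, so the month amounts to seconds of normal activity, and any two-chain product is equally disabled. Self-driven cleavage drops out.

Could something else damage them? Two purification steps and sterile storage leave little opportunity for contaminating proteases, and a disulfide-rich secreted protein generally tolerates cold neutral buffer. If rates double every ten degrees, 720 hours at 4 °C resemble about 70 hours at 37 °C. A contaminant that had cleaved even a tenth of the stock would therefore cut only about 0.3 percent more during the assay, before allowing for dilution. The time-zero and buffer-only lanes would show both contributions.

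Will the gel distinguish the variants? Cleavage after residue 158 leaves two chains joined by a disulfide, and reduction separates the roughly 50 kDa protein into bands near 30 and 20 kDa. Even a fivefold dilution supplies about a microgram in 20 microliters, enough for Coomassie staining. Plasmin's specificity pocket contains an aspartate that favors lysine and repels glutamate, so the rate difference should dwarf loading errors of 10 or 20 percent.

Might cutting elsewhere give false reassurance? Plasmin can also cut more slowly after lysine 135, separating the receptor-binding region from the protease domain. But that removes about a third of the mass, so the product could not pass for intact ligand. The planned gels already report it through loss of the full-length band.

Dilute the stocks straight into the triplicate reactions and run the two-hour comparison with the lanes you describe. I see no reason to change the plan, and I am fairly confident it will give a clear answer about the glutamate variant's resistance.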